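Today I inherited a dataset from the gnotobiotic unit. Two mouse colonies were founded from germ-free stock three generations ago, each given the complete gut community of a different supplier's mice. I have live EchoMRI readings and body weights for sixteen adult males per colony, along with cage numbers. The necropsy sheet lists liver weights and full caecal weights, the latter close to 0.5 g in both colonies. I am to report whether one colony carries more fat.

The caeca weigh about half a gram in both colonies, which is normal for a conventional mouse. That is the column I wanted to see before trusting scans from a gnotobiotic unit.

Trouble comes when groups differ greatly in caecal size. A germ-free caecum weighs around 3 g, and the scanner can read an unpredictable part of its contents as fat. In such a comparison I would need blindly dissected depots as the primary outcome. Here, only the founders were ever germ-free. The measured mice were scanned intact, with similar, ordinary caeca, so there is no enlarged organ to inflate one colony's values. I will use scanned fat as usual.

1. I will confirm that the instrument passed its routine calibration and that both colonies were scanned at comparable ages and times of day.
2. I will match the animal identifiers across files and look for entry errors, such as fat plus lean mass exceeding body weight.
3. I will plot fat in grams by colony, showing every mouse and marking its cage.
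4. I will estimate the colony difference with cage as a random effect, because cage mates share both microbes and surroundings.
5. To see whether any difference simply reflects bigger animals, I will fit fat mass = intercept + colony effect + slope × lean mass, keeping the cage term.
6. I will report the unadjusted and adjusted differences with confidence intervals, together with the numbers of mice and cages.

The methods will include a sentence giving the caecal weights, since a reader may wonder about them as I did. There is no reason to request another cohort for fat dissection or to adjust the readings for gut contents. If one colony scans fatter, I can read that as a difference in body fat.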